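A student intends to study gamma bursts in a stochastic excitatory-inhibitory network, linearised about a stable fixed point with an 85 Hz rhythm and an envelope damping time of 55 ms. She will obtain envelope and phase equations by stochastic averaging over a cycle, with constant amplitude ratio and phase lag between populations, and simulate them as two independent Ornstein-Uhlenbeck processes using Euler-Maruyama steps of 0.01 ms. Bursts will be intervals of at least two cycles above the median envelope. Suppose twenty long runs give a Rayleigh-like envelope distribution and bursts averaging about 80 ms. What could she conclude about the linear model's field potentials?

Let's compare the timescales, since averaging could discard fluctuations that matter. A cycle at 85 Hz lasts 11.8 ms, against 55 ms of damping. Angular frequency times damping time is about 29, so the terms we drop are of order a few percent. A two-population linear system with this rhythm has one complex pair of eigenvalues, whose eigenvector sets the amplitude ratio and phase lag. Noise jitters both, but we would need damping within about a cycle for that to dominate.

Next, we check what the two Ornstein-Uhlenbeck processes represent. They are the cosine and sine components, whose modulus and angle give envelope and phase. A Rayleigh envelope follows by construction, so it mainly checks her code. However, the unreduced linear model with Gaussian noise is also a narrowband Gaussian process, so we expect the same distribution there.

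Finally, threshold crossings are sensitive to fine jitter, which can split bursts. Her 0.01 ms step resolves the dynamics amply, and the 24 ms minimum removes brief crossings. Smoothing or a different envelope extraction could shift the mean duration somewhat, so we keep the figure tied to her definition.

She can conclude that, to a good approximation, the linear model's field potentials are noise-sustained 85 Hz oscillations with Rayleigh-distributed envelopes and bursts averaging roughly 80 ms, or about seven cycles. The reduction is appropriate here, and such bursts arise around a stable fixed point without a limit cycle.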